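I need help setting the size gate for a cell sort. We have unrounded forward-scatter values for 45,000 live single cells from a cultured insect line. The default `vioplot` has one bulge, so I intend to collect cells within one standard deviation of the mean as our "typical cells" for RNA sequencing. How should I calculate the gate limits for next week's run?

First establish whether the mean lies at a peak, because your gate could straddle two populations. Default `vioplot` can blur equal groups some 2.5 within-group standard deviations apart into one bulge, even with 45,000 cells. Run `diptest::dip.test(fsc)` and redraw using `DataVisualizations::MDplot` and a fine histogram. If the p-value is small and two peaks emerge, gate around each and sequence them separately, expecting some overlap. Otherwise, use `mean(fsc) + c(-1, 1) * sd(fsc)`, remembering that finding one peak never proves you have one cell type.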